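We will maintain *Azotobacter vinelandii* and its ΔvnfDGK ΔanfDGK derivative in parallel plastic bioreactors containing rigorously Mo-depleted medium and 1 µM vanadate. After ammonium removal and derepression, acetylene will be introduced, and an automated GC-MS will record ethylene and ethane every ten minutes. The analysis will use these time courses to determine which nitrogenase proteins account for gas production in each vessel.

The mutant trace will not define zero, because this strain accumulates NifDK, plausibly containing FeV-co, and can rival its parent. Baselines will come from a cell-free vessel. Calibration for both strains will cover parental ethylene output and an ethane fraction near 0.6%, with detection down to 0.3%.

Ethane will not count as proof of Vnf or Anf proteins. Assignments will rest on PCR, immunoblots for NifDK, VnfK and VnfG, a ΔnifDK comparison, and ICP-MS for residual Mo. Because supporting evidence is sparse, a pilot run will set the final ranges.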